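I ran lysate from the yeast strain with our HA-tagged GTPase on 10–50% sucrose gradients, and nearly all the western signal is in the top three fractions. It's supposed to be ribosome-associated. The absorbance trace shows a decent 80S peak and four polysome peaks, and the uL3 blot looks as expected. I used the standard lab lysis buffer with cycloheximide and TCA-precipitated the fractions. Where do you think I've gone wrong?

You may have done nothing wrong. The trace and uL3 blot show intact ribosomes, and many GTPases bind transiently and fall off during a long spin. Cycloheximide holds ribosomes on mRNA but won't necessarily keep your factor on them.

I'd first add 1 to 2 mM GMPPNP at lysis, with matching extra magnesium, and 0.1 to 0.2 mM in the gradient if affordable. Salt is the next suspect, so aim for 50 to 100 mM potassium acetate and 5 to 10 mM magnesium, and omit any heparin, which can compete factors off.

To compare conditions quickly, split one low-salt lysate into no nucleotide, GDP and GMPPNP, pellet through a 1 M sucrose cushion at about 250,000 g for an hour, and blot equal proportions of supernatant and pellet. Include a 500 mM salt sample, which should release a peripheral factor but leave aggregates in the pellet.

If binding still doesn't survive, crosslink chilled cells with 1% formaldehyde on ice for 30 to 60 minutes, quench with 0.1 M glycine and repeat the gradient.

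Check the construct as well. Overexpression can saturate the binding sites and leave most protein free, so use the native promoter, and move the tag if it doesn't complement. Before any of this, re-expose your blot with the top fractions covered, since a small bound population may already be there.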